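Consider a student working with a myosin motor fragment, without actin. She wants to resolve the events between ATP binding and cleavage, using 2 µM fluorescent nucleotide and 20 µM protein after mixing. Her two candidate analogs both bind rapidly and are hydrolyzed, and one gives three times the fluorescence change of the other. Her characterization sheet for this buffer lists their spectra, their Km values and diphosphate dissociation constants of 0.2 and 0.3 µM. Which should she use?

Most people would reach for the analog with the larger signal, and here they would be right.

That choice causes trouble when the labeled diphosphate has a Kd near or above the enzyme concentration. Product then leaves after cleavage and dims, which can cancel the rise from a preceding conformational change. But look at her numbers. The fraction retained is about [E]/([E] + Kd), and at 20 µM protein that exceeds 98% for both candidates. Any product that dissociates is soon bound again. There is no appreciable loss to hide anything, so she can choose on signal size.

First, she mixes that analog with the protein as planned and fits the trace, checking that binding is several times faster than any following phase. Her tenfold excess of protein is ample for a single turnover.

Second, she mixes its diphosphate with the protein under the same conditions. If the triphosphate reaction, followed to completion, reaches the same fluorescence, that supports its ending in the same product complex.

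Third, she measures cleavage by quench-flow and phosphate release with a biosensor, and compares both with the optical trace. If they keep pace with a slow phase, she cannot yet say whether cleavage or an earlier movement sets the rate.

Fourth, she uses ATPγS with the same fluorophore, having shown that its hydrolysis is negligible during the recording. A slow phase that remains supports a movement before cleavage.

Finally, she checks that this phase approaches a limiting rate as protein concentration rises, and that it is still present with a single isomer of the label, since mixed isomers can produce two phases by themselves.

Her rates will describe this particular analog and may differ from those of natural ATP. She has no need to search for another label.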